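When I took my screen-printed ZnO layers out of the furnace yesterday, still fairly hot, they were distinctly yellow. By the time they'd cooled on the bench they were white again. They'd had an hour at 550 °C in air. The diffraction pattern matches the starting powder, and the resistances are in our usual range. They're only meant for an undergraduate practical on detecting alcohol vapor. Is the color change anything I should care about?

No, that's completely normal. Zinc oxide is thermochromic, turning yellow when hot and white again on cooling. Its band gap narrows as the temperature rises, so the absorption edge moves from the near ultraviolet into the violet and blue, and the reflected light looks yellow. Textbooks often also mention a slight, reversible loss of oxygen on heating.

An hour at 550 °C in air is a routine firing, and with the white color back, the diffraction pattern unchanged and the resistances in your usual range, the layers are ready for the practical.

If the students run them at a few hundred degrees, they may see a faint yellow tint return. It's worth a line in the handout, both to reassure them and as a visible example of a band gap changing with temperature.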